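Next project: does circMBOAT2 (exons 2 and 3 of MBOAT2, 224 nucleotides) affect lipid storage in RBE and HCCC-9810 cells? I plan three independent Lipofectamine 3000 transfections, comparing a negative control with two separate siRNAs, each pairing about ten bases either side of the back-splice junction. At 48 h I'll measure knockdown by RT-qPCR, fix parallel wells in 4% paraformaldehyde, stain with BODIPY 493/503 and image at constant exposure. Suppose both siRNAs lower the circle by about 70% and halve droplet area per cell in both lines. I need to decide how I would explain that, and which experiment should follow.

Linear MBOAT2 mRNA also contains exons 2 and 3 and encodes a lipid acyltransferase, so silencing it could plausibly alter droplets. However, a junction-centred siRNA matches only about ten consecutive bases at either linear site, well short of the pairing needed for efficient Argonaute cleavage. Substantial silencing would require the neighbouring linear exon to continue the match by chance, which is unlikely and easily checked by alignment. Primers outside exons 2 and 3 can confirm this on the same RNA.

The two siRNAs necessarily overlap, so their agreement is less independent than usual. A shared off-target would need to halve droplet area in both lines. Shifting the guide by even a base or two changes its seed and much of its off-target repertoire, making this possible but less likely than an effect of the circle.

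The best explanation would therefore be that circMBOAT2 supports neutral lipid storage in both lines, without yet showing whether it acts on synthesis, uptake or breakdown. The next experiment should be a rescue. Express the circle from a circularisation vector with junction substitutions that resist the siRNAs, and compare it with empty vector and a non-circularising version. Confirm near-endogenous circle levels with divergent primers and RNase R, and measure linear MBOAT2, droplet area and triglyceride per cell. Restoration by the circular construct alone would secure the attribution, after which labelled acetate incorporation and a fatty acid pulse-chase could distinguish reduced synthesis from reduced uptake or faster turnover.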